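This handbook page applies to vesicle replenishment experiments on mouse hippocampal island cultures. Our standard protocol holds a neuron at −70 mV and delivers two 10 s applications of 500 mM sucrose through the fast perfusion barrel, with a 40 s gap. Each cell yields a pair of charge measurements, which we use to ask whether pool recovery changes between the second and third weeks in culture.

1. Precede each application by 100 ms with a 5 mV hyperpolarization, and divide that voltage by the capacitive peak to obtain access resistance. This is the essential step, because sucrose can raise the resistance and depress the second response even when the pool has refilled.

2. Log both values and their ratio for each age. Allow for about a twofold increase, but rely on your readings, since that estimate is not widely confirmed.

3. Compensate where stable and apply preset exclusion limits. These reduce voltage error and prevent selective rejection.

4. When current times uncompensated resistance, IR, is appreciable relative to driving force V, recompute magnitudes pointwise as I/(1 − IR/V), subtract the steady state and integrate. This shows approximately how sensitive the answer is.

5. Look for poorer recovery in cells with larger products of current and resistance rise. Such a trend suggests an artifact, which partial block with a slowly dissociating antagonist should lessen.

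6. Report relative charge recovery between ages, alongside amplitudes. The raw ratio cannot be read as the fraction refilled, and older neurons with larger currents lose proportionally more signal.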